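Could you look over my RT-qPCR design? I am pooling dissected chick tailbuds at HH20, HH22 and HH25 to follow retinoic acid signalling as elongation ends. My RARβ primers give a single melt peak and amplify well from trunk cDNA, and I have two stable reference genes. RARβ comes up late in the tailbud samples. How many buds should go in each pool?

Most people would first pool more buds and load more cDNA. That would measure RARβ more precisely, but the gene itself underreports retinoic acid in the late chick tailbud, whatever instrument detects it. Your trunk cDNA only validates the primers.

Design primers for Crabp2, checking that they exclude Crabp1. This target does reveal tailbud activity. Its response elements are DR1/DR2, whereas RARβ uses DR5, although that is not proven to cause the difference.

Before the time course, culture matched HH19-22 buds for 24 hours in vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram to inhibit synthesis, or 100 nM all-trans retinoic acid. Normalised Crabp2 should drop under both blocks and rise with added ligand. The drops matter most, because they show that ordinary expression depends on the signal.

Then run your stages, including Raldh2 and Cyp26a to follow synthesis and breakdown. Support for this marker comes from limited, qualitative staining, so let your own pilot set the replication. Do not convert fold changes into retinoic acid concentrations.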